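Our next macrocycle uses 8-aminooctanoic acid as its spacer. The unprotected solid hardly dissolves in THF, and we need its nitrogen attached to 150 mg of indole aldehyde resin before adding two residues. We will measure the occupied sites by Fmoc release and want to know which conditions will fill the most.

Dehydrate with 5 g of 3 Å molecular sieves. Occupied sites originate as imines, whose formation requires dissolved amine and releases water. Therefore dissolve 20 equivalents in 7.5 mL acetic acid, and shake with resin, sieves and 5 mL dry methanol (37 °C, 18 hours). Because imines can revert, decant from the sieves and reduce with 30 equivalents of methanolic NaBH3CN (room temperature, 18 hours), venting hydrogen and HCN in a hood and collecting cyanide waste.

Trimethyl orthoformate also scavenges water, yet loads about a third as much here. That ratio is provisional, so check with paired portions.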